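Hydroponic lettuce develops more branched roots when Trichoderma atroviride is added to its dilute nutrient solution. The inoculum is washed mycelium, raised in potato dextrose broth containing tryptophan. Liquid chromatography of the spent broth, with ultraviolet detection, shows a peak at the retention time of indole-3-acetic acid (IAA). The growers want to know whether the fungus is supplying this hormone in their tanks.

Reading the broth peak as evidence about the tanks assumes that production survives a change of medium. But signal = IAA accumulated in that medium + co-eluting metabolites. In dilute solution, the first term can become undetectable despite plentiful tryptophan. Therefore, culture the fungus in tank solution and broth in parallel, with and without 10 mM tryptophan. The second term makes retention time insufficient, so require a rise with tryptophan, extract activity in an auxin reporter, and identification by mass spectrometry. A positive confined to broth leaves supply in the tanks unsupported, though roots might induce it.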